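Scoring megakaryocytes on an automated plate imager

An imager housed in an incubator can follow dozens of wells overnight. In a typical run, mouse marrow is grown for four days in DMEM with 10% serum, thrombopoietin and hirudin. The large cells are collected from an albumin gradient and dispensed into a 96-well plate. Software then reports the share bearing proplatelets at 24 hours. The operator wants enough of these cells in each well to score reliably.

Keep serum for maturation, but wash the cells straight off the gradient and dispense them in warm, serum-free DMEM. Reusing growth medium lowers the yield because proplatelets form almost exclusively in G1, where serum withdrawal appears to hold mature cells. Withdrawing it earlier could limit polyploidization. Marrow cells usually need hirudin in serum, but respond to starvation without it. Findings differ between laboratories, so run both media side by side in three or more preparations, checking viability and absolute counts alongside the software's percentage.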